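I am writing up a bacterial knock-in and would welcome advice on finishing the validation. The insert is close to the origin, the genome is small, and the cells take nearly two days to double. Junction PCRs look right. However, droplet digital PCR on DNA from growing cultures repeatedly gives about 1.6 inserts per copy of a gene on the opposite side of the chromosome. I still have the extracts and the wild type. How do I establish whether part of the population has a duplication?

Start by moving your reference next to the insert. Your present one is replicated last, so chromosomes caught midway through copying contribute two inserts for each reference. It is tempting to apply E. coli fork speeds to your small genome and predict a negligible effect. Your organism, though, might spend much of those two days replicating.

Design an assay for a single-copy sequence no more than about 10 kb away, beyond the homology arms and missing from the vector. Run it together with the insert assay. For each, λ is −ln(negative droplets/total droplets), and copy number is λ_insert/λ_neighbor.

Harvest several wild-type cultures at the matching stage. Their native site/neighbor ratios give the single-copy range. Also measure neighbor/distant in both strains, because there are too few slow-grower data to predict it. Simply using older cultures may not remove the bias.

A wild-type neighbor/distant ratio near 1.6, matched in the knock-in, would explain your result if insert/neighbor is at baseline. Pursue duplication or retained vector if insert/neighbor reproducibly exceeds that range. Either way, sequence across the locus before submitting.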